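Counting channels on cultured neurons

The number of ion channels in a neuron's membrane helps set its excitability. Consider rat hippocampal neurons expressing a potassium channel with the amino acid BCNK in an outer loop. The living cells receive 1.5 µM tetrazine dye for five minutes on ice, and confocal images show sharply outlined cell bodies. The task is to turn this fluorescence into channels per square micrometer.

First measure what fraction carries dye. Solution kinetics overpredicts it: on cells, a burst lasting a minute or two gives way to a crawl, leaving perhaps one-fifth labeled. Extra time, warmth or dye adds little, and extra dye can injure cells.

Fuse eGFP to the channel's cytoplasmic end. Determine the molecular brightness, B, of eGFP and BCNK-reacted dye by fluorescence correlation spectroscopy at your imaging settings. Within one membrane mask, calculate each N = mean photon counts / (pixel dwell time × B). The labeled fraction is N(dye) / [N(eGFP)/0.8], allowing for dark eGFP. Findings differ between laboratories, so check your own neurons.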